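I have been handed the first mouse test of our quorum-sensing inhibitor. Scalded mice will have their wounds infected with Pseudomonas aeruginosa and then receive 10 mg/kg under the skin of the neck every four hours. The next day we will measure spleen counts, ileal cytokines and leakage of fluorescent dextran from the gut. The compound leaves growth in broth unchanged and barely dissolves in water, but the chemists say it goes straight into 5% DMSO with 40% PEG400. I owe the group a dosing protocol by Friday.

Before I copy that recipe, I should ask what the liquid does alone. PEG400 stops P. aeruginosa growing at roughly 35 to 40%, 5% DMSO slows it, and both dampen inflammation. Injecting far from the wound will not protect me, because the mixture can still lower spleen counts, ileal cytokines and gut leakage. With frequent dosing, I could lose about half of my leakage signal.

My instinct is to let a vehicle group take care of this. That group would keep me from crediting the drug with the solvent's work, but it cannot put back disease that the solvent has removed. A good inhibitor could look useless. I therefore need an inactive vehicle first, and solubility comes second.

1. I will leave out DMSO and PEG and begin with sulfobutylether-β-cyclodextrin.
2. Concentration is dose divided by dosing volume, so 10 mg/kg at 5 mL/kg requires 2 mg/mL.
3. I will dissolve the cyclodextrin in sterile water at 10–20% w/v, add dry compound and sonicate. Then I will check pH and tonicity, sterile-filter the clear solution, and assay its concentration and stability.
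4. If it stays cloudy, I will try a carboxymethylcellulose suspension or sesame oil, neither of which may go into a vein.
5. I will follow our strain's growth in each excipient, the complete vehicle and plain medium, with equal nutrients. Slower growth counts as a warning.
6. I will pilot vehicle against the same volume of saline in burned, infected mice, with our real route, schedule and readouts. I will accept only a shift that is small beside the benefit we expect.
7. Both controls will stay in the main experiment. If I am forced back to DMSO or PEG, I will minimize the total given and size the groups for a smaller difference.

The animal evidence for this interference is thin, and cyclodextrin is not proven inert here, so the pilot is the step I must not drop.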